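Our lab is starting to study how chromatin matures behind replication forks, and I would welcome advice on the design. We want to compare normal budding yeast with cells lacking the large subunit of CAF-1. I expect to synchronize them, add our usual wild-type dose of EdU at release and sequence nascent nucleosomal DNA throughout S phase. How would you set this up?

Replace EdU with a heavy-to-light isotope shift in both strains. A dose that normal cells tolerate can engage the checkpoint and severely disturb S phase in cac1Δ, making matched labelling an unequal test.

Start with cultures grown fully heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Give alpha factor for 90 minutes, continue it for 60 in light medium, then release. Run MNase-digested DNA from each fixed sample through a CsCl gradient, and sequence replicated heavy-light alongside unreplicated heavy-heavy material.

The sensitivity is thinly documented, but checkpoint and DNA-content assays with and without EdU will test it.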